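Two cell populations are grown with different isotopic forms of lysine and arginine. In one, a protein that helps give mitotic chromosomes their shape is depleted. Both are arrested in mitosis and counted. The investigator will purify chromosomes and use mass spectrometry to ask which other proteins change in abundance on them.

Question 1. Why might combining equal cell counts mislead?

The depletion may weaken chromosomes so that they are preferentially lost, even during shared handling. With condensin loss, expect a shortfall of up to about half, which masquerades as protein depletion. Histone scaling alone may fail, perhaps because it exaggerates background that did not fall with yield.

Question 2. How should the comparison be made?

Starting from cultures about 80% mitotic, isolate each population's chromosomes separately and identically, and pool about three preparations per condition. Assay DNA with PicoGreen, in range and before SDS. Mix equal DNA masses, taking volume m/c for target mass m and concentration c. Confirm that core histones are balanced, and only then calculate log2(R_protein/R_H4), where R is depleted/control.

Question 3. How can the investigator tell whether this is needed?

The evidence covers condensin in a single cell line, so a pilot should decide. Reduced DNA yield per mitotic cell with normal spacing in micrococcal nuclease ladders suggests poor recovery. With comparable yields, the cells can reasonably be mixed at the start.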